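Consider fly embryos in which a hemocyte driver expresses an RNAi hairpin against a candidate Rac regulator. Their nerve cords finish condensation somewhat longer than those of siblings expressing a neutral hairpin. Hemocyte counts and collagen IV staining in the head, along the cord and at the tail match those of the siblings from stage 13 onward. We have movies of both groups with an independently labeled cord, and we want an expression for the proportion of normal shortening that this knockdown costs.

Begin with how a final length arises. A cord of initial length L0 shortens by a fraction S, ending at L1 = L0(1 − S). Rearranging gives S = (L0 − L1)/L0, which puts embryos of different sizes on one scale.

Let controls shorten by S(control). Suppose a manipulation removes a fraction f of that shortening through loss of the function under study, and a further fraction d through damage from misplaced cells. As simple bookkeeping,

S(treated) = S(control) × (1 − f − d),

and therefore

1 − S(treated)/S(control) = f + d.

Lengths alone cannot separate the two terms. This matters when hemocytes cannot leave the head, as with dominant-negative Rac. They keep producing collagen IV there, the gut herniates, and the cord deforms. Then d is positive, and finding the requirement for hemocytes calls for embryos that lack them.

A hairpin against a Rac regulator might have done the same, but here both the cells and their collagen are distributed normally. There is no anterior overload, so d drops out and the usual ratio applies:

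f = 1 − S(knockdown)/S(control).

The measurements follow from this expression. First, both values of S must cover the same developmental interval, so start all traces at stage 15. Second, the rate changes over time, so follow length and tail position every few minutes through the rapid phase of about three hours and the slow phase of about nine, comparing each at equal ages. Third, the lengths must describe intact tissue, so record the frequency of any hernias, kinks or breaks and handle those embryos separately. Last, calculate S per embryo, take the mean for each group, and substitute.

The resulting f is the proportion of shortening lost through this knockdown, which is the quantity requested. The existing movies are sufficient to estimate it.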